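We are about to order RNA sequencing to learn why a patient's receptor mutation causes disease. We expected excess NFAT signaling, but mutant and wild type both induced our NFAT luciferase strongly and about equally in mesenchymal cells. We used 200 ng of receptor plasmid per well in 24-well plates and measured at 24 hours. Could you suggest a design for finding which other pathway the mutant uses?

Hold the order, because NFAT has not been excluded. A day of heavy expression can let wild type catch up with a mutant roughly three times as active, however indirect the pathway.

First, repeat with 100 ng each of receptor and reporter, lysing at about 9 hours. This timing is provisional, so include lower doses to verify that output is above background and still dose-dependent. Normalize to same-time neutral controls, then divide mutant by wild type. If a gap emerges at equal protein abundance, build your sequencing experiment around stronger NFAT signaling.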